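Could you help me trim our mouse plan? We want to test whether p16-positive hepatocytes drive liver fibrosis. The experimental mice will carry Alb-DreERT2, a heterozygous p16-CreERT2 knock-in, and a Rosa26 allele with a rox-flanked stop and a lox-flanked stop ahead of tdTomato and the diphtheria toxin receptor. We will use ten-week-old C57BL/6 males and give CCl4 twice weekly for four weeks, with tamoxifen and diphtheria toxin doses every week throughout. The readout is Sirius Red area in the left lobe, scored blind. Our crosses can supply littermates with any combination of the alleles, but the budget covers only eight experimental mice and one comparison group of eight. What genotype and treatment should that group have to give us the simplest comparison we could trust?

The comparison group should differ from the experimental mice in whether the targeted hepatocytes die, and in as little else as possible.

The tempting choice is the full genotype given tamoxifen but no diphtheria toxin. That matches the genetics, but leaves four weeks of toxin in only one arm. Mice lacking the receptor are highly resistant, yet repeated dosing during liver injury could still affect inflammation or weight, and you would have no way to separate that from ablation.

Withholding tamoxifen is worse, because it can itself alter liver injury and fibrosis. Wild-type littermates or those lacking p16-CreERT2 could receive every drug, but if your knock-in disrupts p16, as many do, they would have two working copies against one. Against that cost, what else could differ in your experimental mice? Count the cells that could be killed by mistake. Alb-DreERT2 acts across the hepatocytes, so most of the organ ends up relying on the lox-flanked stop alone. If that stop is imperfect, repeated toxin could scar the liver regardless of p16. Controls without Dre or without the receptor would be spared, making useful ablation look weak or neutral ablation look harmful.

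The design cannot tell you how tight the stop is. Experimental evidence, which is sparse, is that Dre plus the receptor allele can be enough for mild extra fibrosis in zones 1 and 2 within four weeks. Leak is the proposed explanation.

I would therefore use eight male littermates carrying Alb-DreERT2 and the Rosa26 allele but lacking p16-CreERT2, with every CCl4, tamoxifen and toxin injection matched. I am reasonably confident this is your best single group, though you should state that p16 dosage may differ. Expect less Sirius Red after ablation if these cells drive fibrosis. To check for the background damage, record collagen by zone as well as overall. Dark tdTomato would not exclude leak, since very little receptor makes a cell sensitive.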